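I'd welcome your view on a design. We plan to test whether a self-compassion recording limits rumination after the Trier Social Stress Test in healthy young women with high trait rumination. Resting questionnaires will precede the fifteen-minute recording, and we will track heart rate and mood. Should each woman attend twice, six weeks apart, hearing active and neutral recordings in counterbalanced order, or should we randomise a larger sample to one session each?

Your first option makes every participant a veteran of the test, and familiarity can erase the response on which a comparison depends. Mice with impaired coordination can look normal on a rotating rod after previous sessions, possibly because practice lets them compensate. Your recordings could likewise look equivalent at visit two, and you might discard a useful intervention.

Take the single-session design. On a repeat Trier test, reliable rumination increases over early rest can fall from about two in five high ruminators to almost none, and counterbalancing cannot bring them back. Heart rate, stress and negative mood can still rise, so they would give you no warning.

Also rate rumination just before the stressor, because scores can drift down beforehand. Should recruitment force you into two visits, about a third may end the second reliably below their resting score. Check each visit against both starting points before reading that as a lost or inverted response.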